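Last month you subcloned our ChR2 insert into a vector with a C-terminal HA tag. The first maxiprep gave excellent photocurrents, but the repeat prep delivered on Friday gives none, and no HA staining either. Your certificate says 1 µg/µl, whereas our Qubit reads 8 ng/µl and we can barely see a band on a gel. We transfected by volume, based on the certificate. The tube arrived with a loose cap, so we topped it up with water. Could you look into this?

I'm sorry about this. Too little DNA almost certainly explains both failures: at 8 ng/µl, your cells received 125 times less than intended, and the faint gel band supports your Qubit reading. We'll replace the prep and check our records for that batch.

There are three likely ways it happened:

- The tube leaked and topping up diluted what remained. This fits if it arrived almost empty, as evaporation alone wouldn't remove DNA.
- Our certificate was wrong, through a labelling error or an absorbance reading inflated by RNA. This is likeliest if you added only a little water, and we'll remeasure any retained sample by fluorescence.
- The DNA dried onto the wall or cap and hasn't redissolved. Rinse both with the tube's contents, warm to 37 °C for 30 minutes, mix, spin and repeat the Qubit.

Could you send us the lot number, roughly how much liquid was there on arrival, and how much water you added?

Meanwhile, use any remaining first prep, or transform 1 to 2 µl of either prep and grow your own, verifying it by sequencing. We'll confirm the replacement's concentration and sequence and seal the cap. When it arrives, measure it, transfect by mass, and include a well of the first prep if you can spare it.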